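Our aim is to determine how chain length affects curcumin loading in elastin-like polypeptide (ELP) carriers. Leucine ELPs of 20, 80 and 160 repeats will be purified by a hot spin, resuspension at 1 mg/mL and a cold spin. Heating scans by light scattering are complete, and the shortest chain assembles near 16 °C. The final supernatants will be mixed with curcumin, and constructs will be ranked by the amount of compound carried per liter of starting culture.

The ranking requires comparable protein recovery. Unlike the longer chains, the 20-repeat ELP may stay aggregated well below 16 °C, particularly above roughly 0.4 mg/mL, so losses in the cold spin could masquerade as poor loading. We will therefore minimize its time above the transition, including at room temperature, and chill pellets at once. Before the cold spin, suspensions will be bath sonicated on ice, initially for 30 minutes. Because findings vary between laboratories, the analyst must check a trial spin's pellet and supernatant on a gel before ranking.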